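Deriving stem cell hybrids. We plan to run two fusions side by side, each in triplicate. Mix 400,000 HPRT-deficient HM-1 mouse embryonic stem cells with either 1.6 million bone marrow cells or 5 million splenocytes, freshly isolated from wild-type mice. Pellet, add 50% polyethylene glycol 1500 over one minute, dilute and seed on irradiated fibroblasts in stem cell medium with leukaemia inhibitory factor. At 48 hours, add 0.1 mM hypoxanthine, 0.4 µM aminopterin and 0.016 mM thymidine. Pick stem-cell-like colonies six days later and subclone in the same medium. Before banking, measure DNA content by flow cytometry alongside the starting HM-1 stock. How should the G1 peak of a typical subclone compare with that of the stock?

The G1 peak of a typical subclone should lie at about twice the DNA content of the HM-1 G1 peak, roughly where the stock's G2/M peak falls. This applies to both fusions.

Joining one diploid stem cell to one diploid marrow cell or splenocyte gives a near-tetraploid hybrid, with about 80 chromosomes. Aminopterin blocks new nucleotide synthesis, so survival requires HPRT to salvage hypoxanthine. Unfused HM-1 cells and HM-1 self-fusions lack the enzyme and die. Unfused marrow and spleen cells have it but do not form stem-cell-like colonies, and the irradiated fibroblasts cannot divide. The colonies that persist through subcloning therefore combine stem cell growth with the somatic partner's HPRT. The different input cell numbers affect colony yield, with little bearing on typical ploidy.

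Hybrids can shed chromosomes, but losses in early-passage mouse–mouse hybrids are usually modest, and losing four would lower DNA content by only about 5%. With matched staining and gating on single cells, expect G1 near 4C and G2/M near 8C.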